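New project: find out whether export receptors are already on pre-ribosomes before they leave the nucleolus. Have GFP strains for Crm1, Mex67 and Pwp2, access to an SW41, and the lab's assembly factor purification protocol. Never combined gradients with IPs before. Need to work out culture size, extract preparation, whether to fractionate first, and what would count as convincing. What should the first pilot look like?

I'd skip the gradient at first and do GFP pulldowns from whole extract, asking which pre-rRNAs come down. Only a little of each receptor will be on pre-ribosomes, and a long spin dilutes that signal and lets it dissociate. Change the binding buffer for Crm1, though: a Tris/acetate/magnesium/Triton buffer that suits assembly factors can lose all its pre-ribosome associations.

1. Grow 1 to 2 litres each of the three strains and an untagged parent to an OD600 of about 0.8. Harvest quickly and freeze in liquid nitrogen. Pwp2 is your positive control for early nucleolar particles.
2. Lyse, ideally by cryogenic grinding, in 20 mM HEPES pH 7.5, 10 mM KCl, 2.5 mM magnesium chloride, 1 mM EGTA and 1 mM DTT, with protease and RNase inhibitors throughout. Clear for 10 minutes at about 15,000 g and keep the pellet to check for lost nucleolar particles.
3. Split each extract. Dilute half with two volumes of 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with NP-40 at 0.2% final. Use the whole recipe, as changing detergent alone may not suffice. Dilute the rest in your lab's buffer, since Mex67 may behave differently.
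4. Save 1% as input, bind to anti-GFP magnetic beads for two hours in the cold, and wash four times quickly in the matching buffer.
5. Use a fifth for westerns and the rest for RNA. Measure recovery of 35S, 27S and 20S by northern, or by spacer RT-qPCR with no-RT controls, remembering that amplicons detect overlapping precursors.

If Pwp2 fails to recover 35S and U3, fix the extraction first. Crm1 should recover its known cargoes (20S and 27S) without added Ran. Until it does, missing 35S means nothing. If both buffers fail, try GTP-loaded, hydrolysis-deficient Ran (with magnesium) or mild formaldehyde crosslinking.

Enrichment of 20S or 7S alone would fit conventional late loading. Convincing evidence would be 35S, 23S or 27SA2 enriched over untagged in three independent cultures, together with early assembly factors. To exclude binding after lysis, mix tagged cells with cells carrying distinguishable particles before breaking them. Support the location with imaging against a nucleolar marker.

Once the pulldown works, run 10 to 20 A260 units in the magnesium lysis buffer on a 10 to 50% SW41 gradient at 39,000 rpm for about 2.5 hours at 4°C. Immunoprecipitate from pooled 40S, 60S and 90S regions, diluted threefold in the successful binding buffer, since co-sedimentation alone doesn't demonstrate binding.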